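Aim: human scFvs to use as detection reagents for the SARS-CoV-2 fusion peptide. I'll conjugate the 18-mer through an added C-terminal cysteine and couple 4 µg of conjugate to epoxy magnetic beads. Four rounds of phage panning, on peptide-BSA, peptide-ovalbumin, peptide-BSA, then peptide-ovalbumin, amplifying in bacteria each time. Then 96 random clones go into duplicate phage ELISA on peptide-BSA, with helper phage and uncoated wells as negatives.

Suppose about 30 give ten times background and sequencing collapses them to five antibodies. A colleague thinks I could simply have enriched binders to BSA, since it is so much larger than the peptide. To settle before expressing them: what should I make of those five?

The ELISA reports phage retained by anything in a peptide-BSA well that an uncoated well lacks. That includes the peptide, the carrier and the linker joining them. A BSA binder could therefore give ten times background, and helper phage would not expose it. The question is whether such a clone could survive the selection.

BSA offers far more surface than the peptide, so BSA binders may well be recovered in round one. In rounds two and four, however, the carrier is the unrelated ovalbumin, and they should come through only as background carryover. As a rough estimate, each of those rounds would put them at a hundredfold or greater disadvantage against peptide binders, which are selected all four times. To make up nearly a third of the final clones, they would need an exceptional growth advantage or BSA on the beads throughout. Even if BSA is used for blocking, including it in the binding buffer competes such phage away. With no peptide binders present, the likelier outcome would be few positives after the final ovalbumin round.

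The linker deserves more thought, because alternating carriers does not remove a shared feature. If both conjugates use the same crosslinker, a clone could recognise the cysteine adduct or its junction with the peptide. An occasional clone of this kind is plausible, but an exposed 18-mer offers many more epitopes, so it is unlikely to explain all five.

The five are most likely real fusion peptide binders, with the repeated sequences reflecting successful enrichment, and they are worth expressing. Their first characterisation can confirm this by comparing peptide-BSA with BSA and cysteine-capped linker-BSA, and by competing with free peptide. If they are meant to detect spike itself, binding should also be tested in the intended assay format, since the peptide is less accessible in the folded protein.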